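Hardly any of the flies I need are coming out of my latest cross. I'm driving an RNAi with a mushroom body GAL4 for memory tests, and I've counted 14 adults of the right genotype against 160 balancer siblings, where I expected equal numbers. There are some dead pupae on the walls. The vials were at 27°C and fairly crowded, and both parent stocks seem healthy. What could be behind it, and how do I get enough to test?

Most likely the knockdown is killing them during development, since many mushroom body drivers also express elsewhere and 27°C boosts GAL4 activity. Crowding probably adds to it, and an RNAi off-target is also possible.

1. Reset several crosses with about five females per vial, flipping every two days. Raise some at 18°C and some at 22 to 25°C, then shift adults to 29°C.
2. Alongside, cross each parent to the background strain. Normal ratios there implicate RNAi expression rather than either chromosome. If your balancer carries Tubby, check today whether the dead pupae are non-Tubby.
3. If cooling is insufficient, add tub-GAL80ts, raise at 18°C, and move adults to 29 to 30°C for three to five days before training. I would start building this now, because it also separates memory effects from developmental defects.
4. As a fallback, use a cleaner split-GAL4 driver or a non-overlapping RNAi. Death with both hairpins suggests the gene itself is responsible.

Avoid simply scaling up and testing the rare survivors, which may be sick or have weak knockdown. Allow about 19 days for development at 18°C, give parental controls the same temperature shifts, and check odor and shock or sugar responses before interpreting memory scores.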